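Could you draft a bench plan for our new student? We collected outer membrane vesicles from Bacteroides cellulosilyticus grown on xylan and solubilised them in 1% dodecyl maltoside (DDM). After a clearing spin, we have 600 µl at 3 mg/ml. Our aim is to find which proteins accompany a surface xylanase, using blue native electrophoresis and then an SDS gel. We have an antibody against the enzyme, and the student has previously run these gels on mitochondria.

The key addition to your student's routine is washing the extract before it meets the dye. Vesicle proteins loaded straight after clarification can smear, obscuring the vertical alignment that identifies partners. The likely culprit is solubilised lipid, which another spin or a desalting column would probably leave in place.

1. Divide the extract into three 200 µl portions and keep everything cold. Leave one untreated.
2. Take two regenerated cellulose ultrafilters with a 100 kDa cutoff. Do not substitute tighter ones, because DDM micelles are around 70 kDa and would build up.
3. Add 1.8 ml of native sample buffer containing 0.5% DDM to each remaining portion.
4. Concentrate each to 200 µl in short spins at about 3,000 × g, mixing gently in between. The speed and dilution can be adjusted. Keep the filtrates.
5. Wash one of these portions again, this time with buffer containing 0.1% DDM.
6. Measure protein in all three samples. Just before loading, add Coomassie G-250 to a quarter of the nominal detergent concentration. Per 20 µl, use 1 µl of 5% dye for untreated extract, 0.5 µl of 5% after one wash, and 0.5 µl of 1% after two.
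7. Run equal protein through both dimensions, and settle on the least washing that yields tight, aligned spots. Regard native masses as estimates.
8. Blot the filtrates for xylanase, and inspect the gels for new subcomplexes that could mean the assembly is coming apart.

This comparison matters because the evidence is qualitative, comes from one species and includes no lipid measurements. If the untreated sample resolves well, omit washing in future.

Should smearing persist or the complex prove scarce, prepare 3 ml of extract and layer it over 2.25 ml each of 33%, 40%, 60% and 70% (w/v) glycerol containing detergent. Spin in an SW40 Ti at 40,000 rpm and 8 °C for about 46 hours. Collect 0.5 ml fractions and run those with the most xylanase.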